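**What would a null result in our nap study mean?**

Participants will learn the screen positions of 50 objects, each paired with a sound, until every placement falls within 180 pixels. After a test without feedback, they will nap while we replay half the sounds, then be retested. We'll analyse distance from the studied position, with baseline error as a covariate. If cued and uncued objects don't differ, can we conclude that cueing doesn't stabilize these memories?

**Best answer**

Your training accepts approximate answers, while your score assumes that the exact answer is what was learned. When small mistakes go uncorrected, people retain them. A reminder that carries no correction probably preserves the learner's version, mistake included.

Here the sounds say nothing about position, so they may hold objects steady in the wrong places. Take two objects that both start 120 pixels off. The cued one stays put, and the uncued one slips 50 pixels sideways, ending 130 pixels off. You record a difference of only 10. The covariate can't recover the rest, because distances have already discarded direction. You could therefore dismiss a cue that works.

To test stabilization, prespecify drift, the distance between each object's pre-nap and post-nap placements, as primary. Exclude likely baseline guesses, such as errors over two standard deviations above the participant's mean, and match cued and uncued items on baseline error. With conditions pooled, confirm that mean drift is smaller than mean final error for most participants, and fall back on error if it isn't. Then test each person's uncued minus cued drift against zero across the group. A clearer effect isn't guaranteed, and you should report accuracy alongside drift either way.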